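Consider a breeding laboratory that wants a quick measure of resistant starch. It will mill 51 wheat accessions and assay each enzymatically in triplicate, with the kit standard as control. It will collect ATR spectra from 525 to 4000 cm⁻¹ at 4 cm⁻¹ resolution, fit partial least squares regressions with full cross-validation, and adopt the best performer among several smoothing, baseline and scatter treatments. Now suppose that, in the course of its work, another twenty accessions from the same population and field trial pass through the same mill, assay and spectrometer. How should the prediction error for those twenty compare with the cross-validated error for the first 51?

With hundreds of spectral variables and only 51 accessions, we might suspect that the model will fit chance correlations and then fail on new material. That would be a serious concern if we were quoting its fit to the training samples. Full cross-validation, however, predicts each accession from a model built without it, so fitting noise is already penalized in the error we quote. Partial least squares also compresses the strongly correlated absorbances into a few factors, leaving much less freedom than the variable count suggests.

Choosing the best treatment and number of factors by that same error does add some optimism. For it to be large, we would need to search many substantially different models, as in extensive wavelength selection. Here we compare several treatments of the same spectra, whose errors tend to move together, so the winner gains only a little by luck.

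The new accessions share the population, trial, mill, assay and instrument, so predicting them is essentially the task that cross-validation rehearsed. A root mean square error estimated from twenty samples is itself uncertain by roughly 15%, enough to obscure a modest selection bias or even make the new figure the lower one.

We should therefore expect the prediction error for the twenty to be about the same as the cross-validated error, most likely a little higher.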